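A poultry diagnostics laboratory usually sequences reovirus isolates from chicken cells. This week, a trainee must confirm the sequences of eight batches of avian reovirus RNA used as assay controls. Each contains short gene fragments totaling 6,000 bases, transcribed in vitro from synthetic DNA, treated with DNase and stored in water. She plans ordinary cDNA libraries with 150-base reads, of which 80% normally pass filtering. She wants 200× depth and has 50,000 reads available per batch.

**1. What matters most in setting up this run?**

She should size the pool on the basis that nearly all reads will match the target. Raw reads equal depth × target length / (read length × pass rate × target fraction). Allowing a fraction of 0.9 gives 200 × 6,000 / (150 × 0.8 × 0.9), or about 11,000 per batch. Her allocation is ample.

**2. When would that assumption fail?**

It fails for field isolates harvested from chicken cells. Host RNA persists through Capto Core 700 and targeted single-primer amplification, typically leaving just 1–5% of reads viral. Such samples need rRNA removed with probes and RNase H before reverse transcription, which usually lifts the share past half.

**3. Does she need that treatment here?**

She does not. Her RNA was made in a cell-free reaction and kept in water, so it contains no chicken rRNA to remove. Depletion would only cost time and material. She should prepare the libraries as planned, map the reads to the designed sequences, and confirm coverage along every fragment.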